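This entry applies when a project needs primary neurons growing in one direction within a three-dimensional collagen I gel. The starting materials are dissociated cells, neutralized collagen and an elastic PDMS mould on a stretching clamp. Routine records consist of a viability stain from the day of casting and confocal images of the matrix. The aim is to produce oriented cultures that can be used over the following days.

Most people first let the gel set and then release the stretched mould. At 50% stretch, this can kill most neurons by day 3, including rounded cells that initially stain live.

1. Coat the well for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, then rinse and dry it, so that collagen adheres.
2. Stretch by 30–40%, because alignment plateaus beyond about 30%.
3. Load ice-cold 2.5 mg/ml collagen with 2–4 million cells/ml. Cold delays assembly.
4. **Release after about five minutes at room temperature.** This matters most, because new fibrils can still reorient and cells are spared. Calibrate each batch with labelled collagen, choosing the earliest release that aligns well.
5. Incubate for 30 minutes at 37 °C to complete gelation, then feed.
6. Compare live/dead and metabolic assays with unstretched controls from day 3, because earlier stains miss delayed death.
7. Inspect alignment separately. Wrinkles suggest late release, and random fibrils suggest early release.

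Late release at smaller strains is uncharacterized, so do not assume that it is safe.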